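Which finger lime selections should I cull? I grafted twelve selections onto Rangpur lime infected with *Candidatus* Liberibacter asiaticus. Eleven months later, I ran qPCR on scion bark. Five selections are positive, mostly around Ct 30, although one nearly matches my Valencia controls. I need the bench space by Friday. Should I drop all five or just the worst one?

**Best answer:** Keep all five until you have tested their leaves separately. An infected rootstock probably feeds bacteria into scion bark, and qPCR also counts dead cells. Even shoot tips can occasionally match Valencia while leaves stay negative and budwood transmits nothing.

Test midribs and flush repeatedly. Graft tip budwood onto healthy sweet orange and test recipient leaves at 12 and 24 months. Finally, cut back to 5 cm above the union and test regrowth after 30 days. Treat Valencia identically, and cull for reproducible leaf infection or comparable transmission.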